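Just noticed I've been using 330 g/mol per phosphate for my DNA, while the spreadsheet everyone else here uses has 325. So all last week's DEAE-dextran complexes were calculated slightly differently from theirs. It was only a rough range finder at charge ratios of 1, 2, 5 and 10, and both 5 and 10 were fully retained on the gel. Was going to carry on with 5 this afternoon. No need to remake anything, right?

Right, there's no need to remake anything, so carry on with 5 this afternoon. The difference is only about 1.5%, which makes your ratio of 5 about 4.9 on their spreadsheet. That is comparable to ordinary pipetting error and tiny beside the steps in your range finder. Both 325 and 330 are commonly used approximations for the average mass per nucleotide.

Switch to 325 from now on so that your numbers match everyone else's, and note in your book that last week's ratios used 330.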